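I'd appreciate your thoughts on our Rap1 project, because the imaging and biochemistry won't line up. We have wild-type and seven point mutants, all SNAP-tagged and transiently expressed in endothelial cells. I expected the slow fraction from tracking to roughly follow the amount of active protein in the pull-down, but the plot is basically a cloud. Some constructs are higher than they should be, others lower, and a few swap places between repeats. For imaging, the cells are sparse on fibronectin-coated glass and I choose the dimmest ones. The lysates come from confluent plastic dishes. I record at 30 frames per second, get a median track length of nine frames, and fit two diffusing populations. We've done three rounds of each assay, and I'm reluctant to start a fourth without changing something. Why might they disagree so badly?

Most likely the two assays are looking at different cell states. Rap1 responds strongly to both matrix adhesion and cell junctions, so sparse cells on fibronectin need not resemble a monolayer on plastic. You also image the dimmest cells, whereas the lysate is dominated by the brightest, where excess Rap1 can overwhelm its GAPs and GEFs. Match the coating, density, medium and time after transfection, and bring expression down with a weak promoter or low-dose lentivirus.

Noise comes next, and the swapping between repeats says it contributes. Nine-frame tracks constrain individual diffusion coefficients poorly, and in a free fit the fractions trade off against the coefficients. Fit pooled jump distances with the two coefficients shared across constructs, provided the residuals look reasonable. For pull-downs, work cold and fast because GTP hydrolyzes in the lysate, and normalize the SNAP-Rap1 band to its own input.

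Third, slow may not mean active. The pull-down reports GTP loading throughout the cell, while tracking reports binding to any slow partner at the bottom membrane, including activators. An effector-binding mutant can be loaded yet mobile, and may also bind the RalGDS bait poorly. A nucleotide-poor mutant like S17N can be inactive yet stuck on GEFs, and may even look slower than an activated one. Interpret those separately. GEF trapping may not hold for Rap1 in your cells, so if an inactive mutant is reproducibly slow, check whether knocking down its likely GEF frees it.

Before collecting anything, plot each assay against itself, round against round. If either cannot reproduce its own ranking, fix that one first, because it cannot correlate well with anything. If both can, the culture conditions or the biology are responsible.

Then make round four small, with wild-type, an activated mutant such as G12V, and wild-type plus Rap1GAP. Plate both assays sparsely on fibronectin from one transfection, pooling dishes for enough lysate. Aim for a few thousand tracks across 15 or so cells each, at 10 to 20 ms per frame if the signal allows. If those extremes line up, bring back the other mutants. If they separate only in the pull-down, report slow fraction as a measure of membrane interactions, distinct from GTP loading.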